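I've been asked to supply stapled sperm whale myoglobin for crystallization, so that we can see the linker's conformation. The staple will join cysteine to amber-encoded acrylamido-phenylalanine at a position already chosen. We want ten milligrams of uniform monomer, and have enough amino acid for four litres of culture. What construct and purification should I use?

I'll be isolating something that may not have finished reacting. In that situation, purification can help decide what gets made, and a final polishing step can't recover material that has bonded to the wrong partner.

The convenient choice would be a His tag and nickel resin. With this kind of stapled myoglobin, however, that route can yield dimers and oligomers even when the position is sound. The mechanism is unsettled, but I would lose scarce protein and might blame the site.

I'll leave the tag out of the gene and capture the protein on SP Sepharose at pH 6.0, in 20 mM potassium phosphate, eluting from 10 to 500 mM NaCl. Full-length fractions will be concentrated and given a night near pH 8.5 for open staples to close. Then I'll run Superdex 75 in 50 mM potassium phosphate, pH 7.0, and hand over the monomer peak.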